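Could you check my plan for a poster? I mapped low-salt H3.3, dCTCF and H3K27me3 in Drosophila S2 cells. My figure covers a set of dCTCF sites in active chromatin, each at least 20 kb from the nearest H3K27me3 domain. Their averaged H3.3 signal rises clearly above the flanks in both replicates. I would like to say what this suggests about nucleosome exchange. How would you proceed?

H3.3 can mislead where dCTCF occupies an H3K27me3 boundary, because it peaks there while metabolic labeling indicates locally slower turnover. Your sites are at least 20 kb from any such domain, and dCTCF sites away from boundaries do not show that mismatch. Go ahead with the usual reading. Center the normalized profiles on the dCTCF summits, plot the average with its uncertainty, and compare the peak with its flanks. Your caption can say that the H3.3 enrichment is consistent with faster average exchange, with H3.3 serving as the proxy.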